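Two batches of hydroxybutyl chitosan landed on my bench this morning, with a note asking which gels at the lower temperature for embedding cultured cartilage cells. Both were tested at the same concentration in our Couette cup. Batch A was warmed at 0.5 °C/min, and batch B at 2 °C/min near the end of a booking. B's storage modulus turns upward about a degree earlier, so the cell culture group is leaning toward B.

I cannot rank these yet, because batch and heating rate changed together. It would be easy to argue that the faster run must have read high, making B's lead even larger. But speed can push the apparent onset downward in a cup and bob. If our sensor follows the liquid half a minute late, that alone puts B about 0.75 °C below A.

Sensor delay is a hypothesis, and the downward shift does not turn up in every lab. To see what happens in ours, I will give both batches four rates spanning 0.2 to 2 °C/min, always starting from a new chilled aliquot, and compare the display with a probe in the solution. Only onsets that have leveled off at the slow end will enter the comparison.

Then there is the question they actually asked. An earlier upturn may just mean earlier association in a clear liquid that cannot yet hold cells. I will rank gelation by the temperature at which each batch's loss tangent becomes flat across an isothermal frequency sweep.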